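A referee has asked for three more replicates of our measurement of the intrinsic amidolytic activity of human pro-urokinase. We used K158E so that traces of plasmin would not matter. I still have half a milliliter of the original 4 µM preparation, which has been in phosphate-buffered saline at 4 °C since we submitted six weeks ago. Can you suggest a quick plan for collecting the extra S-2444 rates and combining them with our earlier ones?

Please purify again for these replicates. Your substitution guards against plasmin, but the bond after residue 158 seems to remain open to urokinase itself. Six weeks could have multiplied the stock's activity, and no buffer exchange will undo that. Check how old it was for the original measurements as well.

Protect the new material with 10 mM benzamidine in PBS, pH 7.4, the moment it leaves dialysis. Before each replicate session, concentrate a single portion and then gel-filter it into benzamidine-free buffer, since leftover inhibitor biases rates downward. Immediately test 100 nM protein against 50 µM S-2444 at 37 °C, with blank and two-chain controls, and discard what you do not use.

Show the referee reduced and unreduced gels from each session, along with activity relative to the two-chain control plotted against days since purification. That plot matters because the evidence for mutant self-activation is limited and long storage in benzamidine has not been validated. A climb beyond replicate error means you need another batch. Should fresh protein prove indistinguishable from the blank, revise the manuscript's value to an upper limit.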